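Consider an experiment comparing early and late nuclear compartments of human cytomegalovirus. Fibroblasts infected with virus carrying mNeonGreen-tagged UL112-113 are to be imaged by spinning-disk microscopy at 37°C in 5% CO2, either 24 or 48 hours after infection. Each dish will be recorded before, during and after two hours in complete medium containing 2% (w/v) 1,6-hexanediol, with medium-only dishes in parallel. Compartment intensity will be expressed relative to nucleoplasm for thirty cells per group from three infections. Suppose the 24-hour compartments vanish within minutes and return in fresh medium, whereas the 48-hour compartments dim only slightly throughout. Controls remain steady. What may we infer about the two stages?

Let's follow the tagged protein. It starts concentrated in a compartment, exchanging with the nucleoplasm, and we add roughly 170 mM hexanediol, which enters cells quickly and weakens hydrophobic contacts. At 24 hours the signal disappears. Has the protein dispersed, or have we injured the cell and lost it? Two hours of hexanediol can certainly stress cells, but the compartments vanish within minutes and return after washout. Destruction or leakage from dying cells fits that sequence poorly, whereas dispersal and reassembly fit well. The difference between stages is also present in those first minutes, before cumulative damage could explain it.

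At 48 hours the protein mostly stays put. Could the reagent simply fail to reach it in a larger compartment? A molecule this small diffuses across a few micrometres in well under a second, so access would have to be thousands of times slower to protect the compartment for two hours. That is implausible in a hydrated nuclear structure.

Finally, we turn fluorescence into a ratio. Could that hide a substantial release? Any protein entering the nucleoplasm lowers our numerator and raises our denominator, making release easier to see. Uniform bleaching largely cancels, and the steady controls argue against imaging drift. True dissolution would drive the ratio towards one, however bright the compartment was initially. The slight dimming may represent a small sensitive pool leaving while most remains behind.

We can infer that the compartments change as infection proceeds. At 24 hours, UL112-113 is concentrated by weak, reversible, hexanediol-sensitive interactions, consistent with a liquid-like condensate. By 48 hours, most is retained by additional or different interactions that resist this treatment. Binding to accumulated viral DNA or a more crosslinked protein network could each explain that maturation. Choosing between them, or calling the late compartments solid, would require mobility measurements and a test of dependence on viral DNA replication.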